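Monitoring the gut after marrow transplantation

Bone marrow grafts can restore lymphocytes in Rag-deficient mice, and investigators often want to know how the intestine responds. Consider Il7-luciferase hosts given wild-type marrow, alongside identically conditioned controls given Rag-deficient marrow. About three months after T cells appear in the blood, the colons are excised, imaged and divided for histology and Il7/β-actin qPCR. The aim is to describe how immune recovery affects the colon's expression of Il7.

Count the producing cells before interpreting either assay. Record producers per crypt, supported by crypt height and the Ki67-positive fraction. In lymphopenic mice, unused IL-7 enlarges the epithelium that secretes it, and returning T cells can reverse this growth by consuming the cytokine.

The two assays respond differently to that reversal. Light is proportional to producer number multiplied by promoter activity per producer, so it falls. Normalized mRNA depends on the producers' share of the tissue. Because epithelium contributes much of the RNA, its loss largely cancels. Consumption also seems to relieve repression of Il7 through the IL-7 receptor, so a dimmer colon can have higher Il7/β-actin.

With the counts in hand, complete four further steps.

1. Determine the fold change in Il7/β-actin, for which a modest rise is predicted.
2. Divide the fold change in light by that in producer number at the same harvest. For illustration, 0.6 times the light from half the producers implies 1.2 times the activity per cell. The direction should match qPCR.
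3. Test feedback in hosts lacking both Rag and the IL-7 receptor. They should begin without hyperplasia and with higher mRNA, then remain unchanged while receptor-competent recipients approach them.
4. Distinguish consumption from activation. Transferred receptor-deficient T cells should leave hyperplasia intact, a result that counts only if they engraft. Mice with only naive T cells of irrelevant specificity should resemble reconstituted animals.

These expectations come from T-cell transfer, where results vary among laboratories, and marrow restores other lineages too. Check direction and magnitude in a pilot. Effects should be smaller in small intestine and in germ-free or antibiotic-treated animals. The prediction may fail when colitis contributes substantial leukocyte RNA or a rare producer population is selectively lost. Neither assay reports available protein, and demonstrating increased transcription per cell requires nascent RNA from sorted producers.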